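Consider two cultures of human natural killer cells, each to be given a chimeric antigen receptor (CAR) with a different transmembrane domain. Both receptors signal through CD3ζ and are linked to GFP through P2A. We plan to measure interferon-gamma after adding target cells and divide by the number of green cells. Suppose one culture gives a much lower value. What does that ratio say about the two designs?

Let N be the cell count, f the GFP-positive fraction and e the CAR protein per marked cell. Define a as the response per unit CAR. The background-subtracted response is then

R = N × f × e × a.

Dividing by Nf leaves e × a, so marker normalization cannot separate scarce receptor from ineffective receptor.

Sharing a transcript with the marker does not guarantee equal e. In retrovirally transduced primary human T cells, one CD8-hinge CAR is poorly expressed with P2A-CD34 despite good marker staining, yet works without the cassette. Whether these NK constructs behave similarly requires measuring e.

At equal protein loading, a CAR band reflects roughly f × e. Therefore, blot the exact GFP-linked constructs side by side at similar f, with an untransduced lane. Probe for CD3ζ, check GAPDH, and compare the bands above endogenous CD3ζ. These report total protein rather than surface receptor.

A missing or much weaker band means low e, and calls for comparing both designs without the cassette, with expression confirmed. When the bands are comparable, go ahead and divide by Nf.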